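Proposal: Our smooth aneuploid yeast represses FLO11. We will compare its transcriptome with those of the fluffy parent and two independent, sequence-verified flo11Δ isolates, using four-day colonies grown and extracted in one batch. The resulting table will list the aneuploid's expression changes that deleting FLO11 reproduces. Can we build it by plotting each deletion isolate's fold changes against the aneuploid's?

Review: Batch effects are the usual objection, but all your samples are handled together. More interesting is the reliance on one kind of mutant, since an alteration can break several functions and make one seem responsible for everything. A mutation used to separate the gene regulator YAP from one partner also loosens a second, and so falsely implicates the first. Likewise, flo11Δ removes colony structure and probably disturbs signalling, so its profile overstates the effects of smoothness.

The mistake arises only when the response is assigned to one of those functions. Your table claims just that deleting the gene reproduces a change, by whatever route, and flo11Δ tests exactly that. Go ahead. Calculate log2 fold changes against the parent, with the usual allowance for the extra chromosome, plot them, and list those of similar direction and size.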